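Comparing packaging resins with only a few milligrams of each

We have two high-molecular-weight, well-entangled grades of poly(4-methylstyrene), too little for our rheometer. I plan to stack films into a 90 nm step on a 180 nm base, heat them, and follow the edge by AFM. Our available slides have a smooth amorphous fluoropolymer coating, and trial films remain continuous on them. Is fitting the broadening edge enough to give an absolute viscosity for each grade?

Best answer: You also need a reference substrate, because your melts may slide on those slides. Gentle levelling reduces slip, yet for polystyrene above roughly 100 kg/mol on that coating, the slip length b still plateaus near 300–350 nm. Its scale is monomer size times monomers between entanglements, so don't assume tens of nanometres for long chains.

A no-slip fit underestimates viscosity by about 1 + 3b/h₀, with h₀ the base plus half the step. At your 225 nm, polystyrene-like slip would mean a five- to sixfold error, even with a convincing fit. Those numbers aren't established for your polymer, so measure b for each grade.

Anneal identical films on bare silicon and fluoropolymer together. Numerically solve ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³]. Fit the silicon profile with b = 0 to get v, then divide surface tension by v for the viscosity. Fix v and the thicknesses, and fit only b on the fluoropolymer. Finally, check that profiles collapse against x/t^(1/4) and that a second thickness gives the same b.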